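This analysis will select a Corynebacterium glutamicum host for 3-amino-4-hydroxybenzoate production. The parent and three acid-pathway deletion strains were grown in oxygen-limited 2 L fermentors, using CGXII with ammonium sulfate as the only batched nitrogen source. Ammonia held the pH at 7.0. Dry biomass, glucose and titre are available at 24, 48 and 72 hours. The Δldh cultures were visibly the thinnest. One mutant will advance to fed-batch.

We will shortlist by 72-hour titre divided by dry biomass, also checking absolute titre, because a poor grower may win in fed-batch.

Weak Δldh growth will not be attributed to redox balance before urea is tested. Urea-free CGXII can roughly halve this mutant's biomass, and adding urea can restore it. As the evidence is limited, we will run parent and mutant in replicate, with and without 5 g/L filter-sterilised urea, at identical agitation, aeration and volume.

If growth recovers, both will enter fed-batch with urea. Titre, yield and volumetric productivity will decide.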